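Cross-linking the closed form of ParB, a bacterial DNA clamp, is meant to report loading onto the chromosome. I read that normal Bacillus cells give almost no signal despite ample loading, probably because the clamp reopens faster than it shuts.

Mass spectrometry of cellular uridine is meant to report import through an induced transporter. Yet blocking the other transporters more fully can inflate the uninduced control, possibly by trapping uridine, including the cell's own. Both signals seem to depend on how long things linger.

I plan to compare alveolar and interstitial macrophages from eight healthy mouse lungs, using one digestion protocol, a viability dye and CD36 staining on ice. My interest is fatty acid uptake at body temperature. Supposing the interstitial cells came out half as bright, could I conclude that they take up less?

I would be reading traffic from occupancy, where a brief stay resembles low activity. Exposed CD36 is my closed clamp or retained uridine, and withdrawal into the cell is my reopening or export. I could underrate the dim subset.

That error occurs in naive peritoneum, where small MHCII+CD206+ macrophages stain below large residents yet take up more BODIPY C16. MHCII-high cells gain surface CD36 within 20 warm minutes, making trafficking plausible. CPT1A, mitochondrial potential and Cd36/Pparg transcripts give the right order there. Lung may differ, so I could conclude only that less receptor is exposed in the cold.

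I'll measure uptake with 5 µM BODIPY C16 and 0.5 mM BSA for 20 minutes at 37 °C. I'll also stain warmed and cold aliquots. A background-subtracted warm/cold ratio above one would suggest that ice understates that subset's available CD36.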